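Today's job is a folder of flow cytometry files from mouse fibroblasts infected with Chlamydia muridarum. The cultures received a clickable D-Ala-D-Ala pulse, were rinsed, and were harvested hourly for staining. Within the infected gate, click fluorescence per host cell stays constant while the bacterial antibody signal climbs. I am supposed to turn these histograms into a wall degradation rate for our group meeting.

The cytometer only gives me the balance of label gained and lost. Dipeptide that survived rinsing could be replenishing a short-lived wall, and unlabeled competitor may barely interrupt that.

I'll request another run with 125 µM MP265 during the chase, after verifying that it prevents labeling here. We need closely spaced harvests through the first hour, vehicle controls and a viability check. Some cultures should then spend another hour without drug or probe. If their histograms slide down and climb back, continued incorporation was concealing turnover. My rate will come from the blocked samples, reported as loss during arrest.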